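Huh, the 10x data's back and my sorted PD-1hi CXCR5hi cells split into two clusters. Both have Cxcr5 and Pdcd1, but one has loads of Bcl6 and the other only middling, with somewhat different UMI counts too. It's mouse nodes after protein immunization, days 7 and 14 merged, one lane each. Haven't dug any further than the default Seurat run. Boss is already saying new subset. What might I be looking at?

My bet is GC-Tfh cells from day 14 and less mature Tfh cells from day 7. In influenza-draining nodes, cells can be PD-1hi CXCR5hi before GCs form, with only middling Bcl6, and Bcl6 in that gate is far higher once GCs mature. This may not hold in every model, and your GCs may form earlier, so check it. I'd consider these, in order:

1. They are maturation states that follow day. Color the UMAP by sample first, as it takes seconds, then cluster each day separately. The Bcl6-high cluster should be mostly day 14 and have more S1pr2 and Il21, and the other more Ccr7, Selplg, Gpr183 and Klf2.

2. It's a lane effect, likelier if the split follows sample without those markers. Day and lane are confounded, so integration could erase real biology.

3. Depth or quality is driving it, since Bcl6 drops out readily. Compare gene counts, mitochondrial fraction and ribosomal genes, then downsample to equal UMIs and recluster.

4. One cluster contains something familiar. Check Mki67 and Top2a for cycling, Foxp3 for Tfr cells, and Cd79a and Ms4a1 for GC B cell doublets, which would raise both Bcl6 and UMIs.

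A new subset is only worth considering if the split survives within each day at matched depth and has its own positive markers. Either way, confirm by flow in independent mice, measuring Bcl6 MFI and GC B cells on both days. Hashtag mice and mix time points across lanes next run. For now, I'd tell your boss it looks like two Tfh stages, and an afternoon's analysis will show whether there is more to chase.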